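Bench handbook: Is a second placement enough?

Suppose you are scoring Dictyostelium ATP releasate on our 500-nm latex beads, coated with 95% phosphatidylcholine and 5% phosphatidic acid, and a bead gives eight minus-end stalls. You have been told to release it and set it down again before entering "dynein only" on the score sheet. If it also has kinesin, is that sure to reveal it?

No. These beads usually hold one direction throughout a placement, and one retest brings out the opposite activity in about a quarter of them. A reversal shows both types, but a bead that repeats its direction may still have both.

1. Start with washed beads, because free motors might change a bead's load between placements.
2. Log the direction on a polarity-labeled microtubule. Enter all eight stalls as one trial, because a bead with both motors also gives one-way series.
3. Lift the bead clear of the microtubule and coverslip, shutter the trap briefly, and catch the same bead. Simply waiting in place usually gives more of the same direction.
4. After a few seconds, record on the same microtubule, so that the track's polarity is unchanged.
5. If the bead still goes minus, try further placements first. Each is another chance to see kinesin, though their independence is untested.

Enter "both" as soon as the bead gives plus-end stalls. Otherwise, enter "only dynein seen" with the number of placements.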